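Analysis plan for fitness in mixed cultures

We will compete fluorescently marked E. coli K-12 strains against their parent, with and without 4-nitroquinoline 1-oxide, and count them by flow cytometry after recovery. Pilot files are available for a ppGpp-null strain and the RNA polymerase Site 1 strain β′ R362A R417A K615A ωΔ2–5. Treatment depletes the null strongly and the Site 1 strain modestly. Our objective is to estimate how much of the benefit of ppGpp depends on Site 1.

The primary comparison will use a new strain, β′ K615A I619A D622A Q623A with intact ω. The pilot allele, based on low-resolution structures, preserves most of the guanine pocket and can make a dominant route appear small. Counting more cells cannot correct that bias.

1. We will classify each allele's lost and retained contacts as base, sugar or phosphate in the elongation complex structure. The new allele removes guanine packing (I619), edge recognition (D622 and Q623) and a backbone contact (K615).

2. No weak fitness effect will be interpreted until binding has been measured. Purified elongation complexes will be titrated against 0.1 µM radiolabeled ppGpp and spotted onto nitrocellulose. We will fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration. We expect a wild-type Kd near 17 µM and no usable fit for the pocket mutant. Possible precipitation above 12.5 µM makes affinities approximate. The pilot allele will be included because its residual binding is only suspected.

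3. At each dose, we will calculate ln(final mutant-to-parent ratio/initial ratio) and subtract the untreated value. We expect the pocket mutant to approach the null. The known difference between alleles rests on spot assays, so we will assume no particular fold change.

4. We will test the pocket allele in the null background at doses that leave both competitors measurable. It should add no sensitivity. This control is needed because the altered polymerase itself runs slightly faster and pauses less.

5. We will confirm that ppGpp no longer enhances pausing in single-round transcription, while growth without amino acids and starvation-induced rRNA repression persist. A Site 2 control, β′ N680A K681A, should have impaired starvation responses and normal damage survival.

6. To connect fitness with repair, we will measure ultraviolet lesion removal within 40 minutes, since mutants largely catch up by one hour.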